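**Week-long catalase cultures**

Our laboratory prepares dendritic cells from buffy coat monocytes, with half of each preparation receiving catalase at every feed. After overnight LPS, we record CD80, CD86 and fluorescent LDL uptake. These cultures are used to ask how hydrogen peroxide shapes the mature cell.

1. Assay supernatant peroxide with Amplex UltraRed and peroxidase, because this verifies scavenging.
2. Compare background-subtracted CellROX medians within each donor, because cells apparently increase oxidant production over days and can brighten by half while medium peroxide falls.
3. Give both arms vehicle or MitoQ, titrated around 20 nM to lower fluorescence without harming viability, because brightness alone cannot establish cause.
4. Interpret reversal of catalase's effect as evidence of oxidant excess, and mimicry or enhancement as suggesting loss. Always run this check, since evidence for the rise is thin.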